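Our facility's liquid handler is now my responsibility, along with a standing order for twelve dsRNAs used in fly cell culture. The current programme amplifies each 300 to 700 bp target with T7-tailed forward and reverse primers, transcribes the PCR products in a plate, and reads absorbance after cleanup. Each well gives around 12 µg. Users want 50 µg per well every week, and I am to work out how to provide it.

Those primers create inward-facing promoters, so opposing polymerases probably interfere here just as on a plasmid. Extra wells would only multiply an inefficient reaction. For recurring targets, I will clone two direct-repeat copies with outward-facing T7 promoters between them, about 225 bp apart, and three terminators at each outer end. I will linearize in the backbone, transcribe, and treat with DNase and RNase T1 before cleanup. I expect roughly three- to sevenfold more duplex, with fewer apparent multimers than run-off gives. Our plate conditions are untested, so I will compare both layouts on one target first.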